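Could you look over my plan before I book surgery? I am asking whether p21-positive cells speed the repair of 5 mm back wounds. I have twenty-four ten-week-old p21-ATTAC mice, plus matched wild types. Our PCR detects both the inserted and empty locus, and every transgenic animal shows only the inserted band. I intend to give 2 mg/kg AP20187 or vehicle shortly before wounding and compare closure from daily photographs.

Your plan is sound. This experiment can give a misleading null in heterozygotes, probably because one transgene copy makes too little caspase for a single dose to kill effectively. Your mice have no empty locus, so they are already homozygous, and you need no further breeding or change of dose. Your timing also fits. Wound-edge cells begin making p21 from stored mRNA at around 90 minutes, and their contribution is greatest early.

Go ahead as follows.

1. Randomize the transgenic mice to drug or vehicle, balancing sex and litter. Decide now which animals will supply early tissue, so that enough remain for the closure curves.

2. Give 2 mg/kg AP20187 or vehicle shortly before wounding. Treat the wild types too, to reveal any drug effect unrelated to the transgene.

3. Photograph each wound beside a scale immediately and then daily. Have someone blind to treatment trace it, and divide each area by its day 0 value.

4. Compare groups primarily over days 1–3, treating the mouse as the experimental unit. Measure the regrowing epidermal tongue in early sections as a second readout.

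5. Stain for p21 protein at about 24 hours, since the mRNA is present even in unwounded skin. Count dermis and epidermis separately, because surviving keratinocytes can mask a dermal loss. Credit any delay only to the populations that were depleted.

6. Confirm the finding independently, for example with the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5. If you also want to test the timing of ablation, give a separate cohort AP20187 on day 3.

The evidence behind this regimen is limited, and laboratories have had mixed results, so use your stained sections to check that it works in your colony. You can book the surgery as planned.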